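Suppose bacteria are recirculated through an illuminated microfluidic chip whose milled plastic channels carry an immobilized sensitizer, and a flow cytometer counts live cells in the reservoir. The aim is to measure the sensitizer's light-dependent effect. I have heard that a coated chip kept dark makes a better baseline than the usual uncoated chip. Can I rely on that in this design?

Subtracting the uncoated chip would misstate the effect by the whole difference between the chips' dark losses. With roughened acrylic, E. coli counts roughly halve in two dark hours, but scarcely fall once it is coated with ZnF16Pc, so the answer comes out about 0.3 log too low.

To see why the remedy holds, write each reduction as log10(initial/final live count). Let C and U be the coated and uncoated dark losses, A the effect of light alone, and S the sensitizer's effect. The lit coated chip gives C + A + S, and the lit uncoated chip gives U + A. Their difference is S + C − U. Subtracting the coated dark run instead leaves S + A, and uncoated lit minus uncoated dark supplies A.

That baseline is dependable because it presents the same surface. How large C is in narrow, flowing channels is less predictable, and it could even exceed U.

Run all four conditions in triplicate for the full duration. If C and U differ, subtract C and A from the lit coated result, and report U separately.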